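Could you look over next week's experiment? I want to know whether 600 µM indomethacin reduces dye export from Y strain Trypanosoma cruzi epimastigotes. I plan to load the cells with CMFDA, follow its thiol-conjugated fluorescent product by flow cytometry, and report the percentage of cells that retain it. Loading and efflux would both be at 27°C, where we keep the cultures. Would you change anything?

Your plan can stand. Temperature would worry me if you were following carboxyfluorescein. With that dye, indomethacin shifts few Y strain epimastigotes into the retaining gate at 27°C and several times as many at 37°C, so an assay run only at the growth temperature can miss transport. You are following a thiol-conjugated product, though, and with that readout 600 µM indomethacin shifts the same share of cells at both temperatures. Warming would add nothing to the percentage you intend to report.

Split one culture into indomethacin and matched solvent tubes, and set aside some unstained cells for background fluorescence. Load with CMFDA, wash, and transfer the cells to dye-free medium for efflux. Keep indomethacin in the treated tubes through both incubations, and give every tube the same timing. On the cytometer, draw the retaining gate against the dye-loaded solvent control and apply it unchanged to the treated cells. Report the difference in the percentage inside that gate, and go ahead with both incubations at 27°C.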